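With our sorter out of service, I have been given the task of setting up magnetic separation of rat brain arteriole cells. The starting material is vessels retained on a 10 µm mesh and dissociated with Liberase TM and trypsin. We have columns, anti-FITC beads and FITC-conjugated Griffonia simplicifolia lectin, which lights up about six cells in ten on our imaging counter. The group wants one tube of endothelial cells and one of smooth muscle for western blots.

The easy scheme would be to call the bound cells endothelium and the flow-through muscle, following mouse brain practice. That would probably put the muscle in the endothelial tube. In this kind of rat digest, smooth muscle takes up the lectin label and CD31-positive endothelium does not, and using a magnet changes nothing about that.

Since findings vary among laboratories, I will first image an aliquot stained with lectin-FITC and anti-CD31-PE. I want to see the colours on different cells. Frequent double labelling would rule out relying on lectin alone.

If they separate, I will order anti-PE beads and split the suspension. For muscle, I will label CD31 and CD11b with PE antibodies, deplete those cells, and capture the remaining lectin-positive cells with anti-FITC beads. For endothelium, I will remove CD11b-positive cells from the other portion and then select on CD31.

Before blotting, I will run quantitative RT-PCR against whole cortex and the PE-positive fraction. My muscle tube should be rich in Acta2 and Myh11 and low in endothelial, myeloid, glial and neuronal transcripts.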